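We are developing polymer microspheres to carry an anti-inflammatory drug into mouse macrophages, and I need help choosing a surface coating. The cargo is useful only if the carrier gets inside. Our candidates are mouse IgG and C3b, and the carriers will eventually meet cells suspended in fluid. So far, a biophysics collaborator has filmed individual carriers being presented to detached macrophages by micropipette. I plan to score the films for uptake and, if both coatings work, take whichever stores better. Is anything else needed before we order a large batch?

Yes, measure uptake with carriers and cells mixing freely before you order. Success on a pipette does not show that a carrier bound in suspension will enter. Neutrophils engulf hand-delivered C3b and IgG beads alike, whereas in a shaken sample they leave many of the C3b beads stranded on the membrane. A similar effect would have you buying carriers that stick without delivering. That ranking is not assured for your macrophages or polymer, so determine it directly.

1. Make drug-free carriers with a covalently bound Atto647 oligonucleotide. Coat two lots to the same opsonin density and leave a third bare. Include FITC if you want a quench-resistant marker of total association.
2. Combine approximately ten carriers per macrophage in medium lacking serum, and shake at 37°C. Try 10–25 minutes and several coating levels, choosing conditions where uptake has not yet levelled off.
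3. Put each sample on ice and separate it into halves. Bring one to 1 µM with the complementary oligonucleotide carrying BlackBerry Quencher, and add buffer to its partner. Keep them on ice for ten minutes before fixing.
4. Record macrophages and loose carriers together by flow cytometry, in their own gates. The loose carriers' signal with quencher divided by their signal without it is r. If r is far from zero, check whether the polymer hides dye from the quencher.
5. Average Atto647 fluorescence over every macrophage and remove background, giving Q for the quenched half and U for the other. The proportion of associated carriers inside is (Q/U − r)/(1 − r), as long as entry leaves dye brightness unchanged.

Choose on that proportion, comparing coatings in cells from the same mouse. The frequency of positive cells can look excellent even when most carriers are outside, because one internal carrier suffices. Look at some samples by confocal microscopy to confirm where the carriers sit. Your collaborator's films remain useful for showing how a macrophage draws a carrier in.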